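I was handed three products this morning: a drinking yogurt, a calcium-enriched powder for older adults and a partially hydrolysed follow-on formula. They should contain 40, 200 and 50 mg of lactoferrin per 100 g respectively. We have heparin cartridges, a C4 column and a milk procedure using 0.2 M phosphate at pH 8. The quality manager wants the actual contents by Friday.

I could simply run the milk procedure, but my standards never meet the food. Protein left in the pellet, or kept off the heparin by calcium, would look like underdosing.

So each product needs spikes around its expected level. I'll start with two warm extractions in our existing buffer, which often does well, and work out 100 × (spiked − unspiked) / added. I'm least sure of the formula. Labs get very different recoveries from that type, and the reason hasn't been tested.

For anything under about 90%, I'll make fresh phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, then bring it to pH 6.0. Won't urea spoil binding? At this concentration it shouldn't, though I'll run a standard through. Could I stay at pH 8? No, this mixture recovers less as pH climbs. Trying additives singly could also mislead me, because they help most in combination.

The yogurt and formula are under 100 mg/100 g, so I'll allow for two or three pooled extractions. With just one lab's evidence behind the recipe, I need time to repeat the spikes too.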